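Summing soil fungal sequences labelled "plant pathogen" is meant to gauge disease pressure on a plant. In outdoor grass pots, however, a treatment difference can come from one fungus that probably lives on moss. The sum then says little about the grass.

Weighing arginine-rich histone powder is meant to deliver a dose of the protein H3. Related proteins purify with it and can dominate the powder, so the dose is overstated and their effects may be credited to H3.

Both methods assign a mixed total to a single member.

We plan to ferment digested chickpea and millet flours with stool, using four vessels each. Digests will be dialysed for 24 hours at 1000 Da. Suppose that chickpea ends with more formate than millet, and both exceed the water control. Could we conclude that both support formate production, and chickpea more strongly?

That conclusion would likewise give one source the entire excess. Microbial formate is the target, like the grass pathogens or H3. Formate surviving dialysis is the uncounted companion, and water cannot correct for it. Chickpea could lead simply by starting higher, even while losing formate.

Fungi and proteins can be sorted by identity, but formate from both sources is identical. The endpoint cannot establish production without each food's own baseline.

1. Sample every vessel immediately after inoculation, including water taken through digestion and dialysis.
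2. Centrifuge promptly and freeze the supernatants.
3. Subtract each vessel's starting concentration from its final one, then subtract the control's change.
4. If time zero is missed, estimate it as stored digest concentration times its volume fraction, plus medium and inoculum contributions. Failing that, report concentrations without ranking production.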